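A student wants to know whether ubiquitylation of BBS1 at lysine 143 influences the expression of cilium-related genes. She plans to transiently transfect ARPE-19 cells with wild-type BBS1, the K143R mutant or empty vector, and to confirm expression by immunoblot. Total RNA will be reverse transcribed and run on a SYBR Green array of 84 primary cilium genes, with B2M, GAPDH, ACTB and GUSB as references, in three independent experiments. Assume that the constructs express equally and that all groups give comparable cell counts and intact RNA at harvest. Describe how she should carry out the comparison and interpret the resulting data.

The informative comparison is K143R against wild-type BBS1, since both share transfection stress and an equal load of extra protein. Empty vector shows what overexpression itself does.

Toxicity specific to the mutant would not cancel in that comparison. To distort bulk mRNA appreciably, however, it would have to affect a substantial share of cells, and comparable counts, intact RNA and equal expression make that unlikely. Similar counts also argue against density-driven differences in ciliation. Normalisation could fail if the mutant shifted the references, but four genes with different functions are unlikely to move together, and their agreement is easily checked. Untransfected cells and endogenous BBS1 are common to all groups, although they dilute real effects and so weaken a negative result.

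The plan can proceed as designed. She should transfect and harvest the groups in parallel under identical serum conditions, use DNase-treated RNA, check melt curves and exclude genes near the detection limit. Each Ct should be normalised to the mean Ct of the four references, with ΔCt compared between K143R and wild type, paired by experiment and corrected for testing 84 genes. Fold changes are then 2 raised to the power of minus ΔΔCt. BBS1 itself, if on the array, mainly reports the transgene. Consistent differences, confirmed by individual qPCR, would show that lysine 143 influences expression of those genes. They would support a role for its ubiquitylation, especially if reduced ubiquitylation of K143R is demonstrated.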